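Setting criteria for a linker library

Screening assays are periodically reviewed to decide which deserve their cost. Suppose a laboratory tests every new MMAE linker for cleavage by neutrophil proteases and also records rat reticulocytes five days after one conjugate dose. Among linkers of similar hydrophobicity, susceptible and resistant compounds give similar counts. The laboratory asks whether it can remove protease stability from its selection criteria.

Every count follows just one dose. Such measurements seem chiefly to report hydrophobicity and can miss the slower, cumulative damage associated with cleavage.

Retain the criterion until a hydrophilic susceptible and resistant pair has been dosed repeatedly. Match hydrophobicity, exposure and nontargeting antibody, with roughly four drugs each. Administer 10 mg/kg intravenously to rats on days 1, 8, 15 and 22, including a vehicle group. Compare reticulocytes and neutrophils on days 22 and 29, then examine marrow. Late separation supports keeping the assay, although this timetable remains only lightly validated.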